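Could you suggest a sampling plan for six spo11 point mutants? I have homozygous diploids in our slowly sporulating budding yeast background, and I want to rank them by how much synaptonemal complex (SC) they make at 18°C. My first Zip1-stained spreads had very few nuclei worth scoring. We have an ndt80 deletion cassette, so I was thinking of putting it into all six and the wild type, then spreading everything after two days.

Most people would reach for that deletion, but it could scramble your ranking. During long arrest, some severe hypomorphs go from rare partial synapsis to SC in nearly every nucleus, probably because breaks keep accumulating. Others barely improve, so treating all six alike cancels nothing. Your wild type, whose recombination hardly changes, would give no warning.

Keep the diploids isogenic and NDT80, and hold them at 18°C. Run a pilot for each, bracketing 30 hours, and harvest when Red1-positive nuclei and SC peak. Costain for Red1 and Zip1. Red1 marks prophase, so it matches stages without extending them. Score at least 100 Red1-positive nuclei per sample, scanning extra slides as needed.

Call zero or one Zip1 line no SC, since a polycomplex can look linear. Two or more lines are partial SC, and lines throughout are full SC. Rank by (partial + full) / Red1-positive nuclei, and also report full / (partial + full).

Finally, confirm that the order survives at neighboring time points and roughly follows crossing over in unarrested cells at 18°C.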